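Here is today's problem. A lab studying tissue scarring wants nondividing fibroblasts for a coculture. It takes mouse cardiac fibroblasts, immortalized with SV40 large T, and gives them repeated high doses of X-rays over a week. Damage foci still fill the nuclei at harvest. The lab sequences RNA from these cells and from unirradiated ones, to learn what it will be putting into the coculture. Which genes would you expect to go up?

Many of you will have crossed off the p53 targets as soon as you heard "large T." Put them back. The gene is still there. Large T holds the protein down well enough for cells to keep dividing in an ordinary dish, but heavy, unrelenting damage can exceed that restraint. So predict that Cdkn1a and the wider target set go up. Predict Mdm2 as well, though be less sure how far.

Now test it. Rank the genes from most induced to most repressed, and ask whether the Hallmark p53 set and a senescence set gather near the top. Check Mdm2 and Gdf15, because Cdkn1a has other ways of rising. Get the magnitude by qPCR against unirradiated cells, and plate for colonies to catch survivors that could dilute your signal. Do this before blaming large T for anything missing.

How sure are we? The evidence is limited and comes from uncapped telomeres, so irradiation is an extension you must check. I would not carry the prediction over to one small dose, or to human cells.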